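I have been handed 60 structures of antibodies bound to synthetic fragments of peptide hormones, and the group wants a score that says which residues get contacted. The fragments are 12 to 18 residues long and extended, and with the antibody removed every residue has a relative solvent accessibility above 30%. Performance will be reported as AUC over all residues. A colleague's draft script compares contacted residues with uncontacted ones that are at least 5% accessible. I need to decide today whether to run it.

The accessibility cutoff is the line I should think about. On folded antigens judged over every residue, I would remove it. There, a propensity table gets much of its power from the difference between surface and core composition, and once the core is dropped from the background, a separate exposure term does not fully bring that signal back.

Do these antigens have a core, though? Every residue is more than 30% accessible, so a 5% cutoff excludes nothing. The table is identical with or without it, and the test set holds no buried negatives either. I can run the script as drafted.

I will label residues within 4 Å of the antibody as contacts, add pseudocounts, and compute log[p_contact(a)/p_noncontact(a)] for each amino acid a. Related hormones need to share a fold, with near duplicates down-weighted and the table fitted on training folds only. Then I will calculate AUC per peptide and average within families. I should not expect it to match figures for folded proteins, which include credit for rejecting buried residues.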